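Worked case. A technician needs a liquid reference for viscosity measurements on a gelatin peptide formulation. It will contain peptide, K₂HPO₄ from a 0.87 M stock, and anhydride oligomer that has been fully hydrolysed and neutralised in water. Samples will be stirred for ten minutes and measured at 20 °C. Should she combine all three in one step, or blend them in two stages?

Order of addition matters when a short-lived disturbance coincides with an irreversible change, because the mixture can set before it recovers. The gel-forming version of this recipe is an example. Concentrated phosphate creates a precipitate with the peptide, probably by salting out, and active oligomer links the uneven mixture into a weak gel. There, peptide and phosphate need at least 30 s of mixing, until clear, before oligomer is added.

That failure requires a working cross-linker. Hydrolysis has converted this oligomer's anhydrides to carboxylates, which do not form amide bonds with the peptide under these conditions. No covalent network develops to preserve the initial unevenness, and the sample remains free to mix throughout the stirring.

The single step is therefore sufficient and simpler. She should combine the three stocks, stir for the planned ten minutes and measure.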